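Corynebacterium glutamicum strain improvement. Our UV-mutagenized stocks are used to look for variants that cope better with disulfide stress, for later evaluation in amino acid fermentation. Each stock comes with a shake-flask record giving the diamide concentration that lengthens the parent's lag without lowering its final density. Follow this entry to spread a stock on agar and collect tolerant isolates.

1. Find the agar concentration separately. Flask populations probably recover by using up diamide together, so their recovery does not show that a lone cell can grow.
2. Prepare fresh plates at 0, 2.5, 5, 10, 15 and 20 percent of the flask concentration, because a twofold error can spoil selection. This range is borrowed from Bacillus subtilis and needs checking here.
3. Spread cells exactly as you will for selection, since density and handling matter.
4. Keep the level yielding separate colonies without satellites. Go lower if only the control grows, and higher if every plate is overgrown.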